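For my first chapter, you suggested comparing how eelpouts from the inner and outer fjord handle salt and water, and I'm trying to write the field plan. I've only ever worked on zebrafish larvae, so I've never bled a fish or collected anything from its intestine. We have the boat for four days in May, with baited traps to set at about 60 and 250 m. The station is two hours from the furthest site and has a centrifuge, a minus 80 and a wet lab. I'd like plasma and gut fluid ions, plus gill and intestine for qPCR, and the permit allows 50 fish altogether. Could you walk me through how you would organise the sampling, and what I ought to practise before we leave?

I'd let most fish recover first. Hauling raises plasma ions and probably forces seawater into the gut, even without a swim bladder, so deeper hauls could mimic a site difference.

1. Practise caudal bleeding and dissection on similar-sized fish with someone experienced, aiming for ten minutes each.
2. Take 20 to 25 per site, matching species and depth where possible. Soak traps overnight with bait enclosed to prevent feeding, alternate sites, and record bottom salinity and temperature.
3. Haul slowly into cold, aerated water of bottom salinity. Sample eight per site aboard for field gene expression and post-capture ions.
4. Hold the rest ashore at their site's temperature and salinity. Recovery time is uncertain, so sample at ten and twenty days to check values level off, after four days unfed and undisturbed.
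5. Euthanise singly under your protocol and bleed immediately with a lithium-heparinised syringe and 25G needle.
6. Clamp the intestine's ends and middle, and drain each half separately.
7. Put gill and anterior intestine in ten volumes of RNAlater, refrigerate overnight, then freeze.
8. Spin both fluids promptly with a borrowed minicentrifuge, or chill and spin ashore, logging delays. Store supernatants at minus 80.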